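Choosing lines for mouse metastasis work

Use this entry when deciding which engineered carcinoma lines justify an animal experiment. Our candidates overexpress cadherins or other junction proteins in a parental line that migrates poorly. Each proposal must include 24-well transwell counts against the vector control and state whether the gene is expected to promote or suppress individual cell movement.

Most people would seed heavily and wait longer. However, crowded, sticky cells can anchor each other above the membrane, making a motility promoter resemble a suppressor.

1. Seed about 2 × 10⁴ cells per insert to limit contact.
2. Fix at the earliest countable time, before either line clumps.
3. Count whole membranes and add inserts, which raises totals without crowding.
4. Run 2 × 10⁵ for the same duration to expose density effects.
5. If candidate-to-control ratios disagree, report both and base the proposal on the sparse one, which better reflects individual movement.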